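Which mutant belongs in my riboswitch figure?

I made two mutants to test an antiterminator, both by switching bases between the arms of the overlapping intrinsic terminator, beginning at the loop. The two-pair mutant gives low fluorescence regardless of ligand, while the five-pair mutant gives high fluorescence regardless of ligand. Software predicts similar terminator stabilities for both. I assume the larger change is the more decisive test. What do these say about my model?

The smaller mutant is probably the informative one, but first find out whether each hairpin still terminates. Keeping the base pairing, GC content, and U-tract does not guarantee that, and neither does your software. Four flips on the loop side can already be too many. This is known from very limited evidence, so check your own hairpin directly.

Fill in the missing one-, three-, and four-pair mutants, and make an equivalent stepwise series from the far end of the shared stretch. For all of them, plus wild type, prepare reporters with the aptamer and upstream half of the antiterminator cut out. Compute (F − B)/(C − B), where F is that reporter's fluorescence, B is autofluorescence, and C comes from a matching construct lacking the terminator. Run replicates alongside the full switches in both ligand conditions.

If the five-pair hairpin reads through much more than wild type, its brightness says nothing against your model. If it terminates normally, suspect an unintended structure involving upstream sequence. Feature the smallest always-low mutants with normal terminators, show their controls, and say whether the two directions agree.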